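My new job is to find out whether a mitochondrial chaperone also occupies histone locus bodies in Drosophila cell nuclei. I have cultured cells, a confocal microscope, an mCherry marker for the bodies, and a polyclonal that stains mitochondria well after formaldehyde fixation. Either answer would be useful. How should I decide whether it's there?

I'd be comparing one protein across compartments where it keeps different company, and whatever covers a binding site makes its owner seem scarce. On blots, one antibody under-reads the lipid carrier ApoE when certain sugars are attached, possibly by obstruction.

The bodies might hide my chaperone too, giving a false absence. That's only a suspicion, but mitochondrial staining can't dispel it, and anti-mCherry would merely test entry.

I'll therefore challenge my own antibody with bodies known to hold its target. I'll replace the chaperone's mitochondrial targeting sequence with GFP, keeping the epitopes, and stain these cells alongside the others with a far-red secondary. Only if the fusion enters the bodies and the antibody tracks it there will I read an endogenous negative as "no detectable enrichment".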